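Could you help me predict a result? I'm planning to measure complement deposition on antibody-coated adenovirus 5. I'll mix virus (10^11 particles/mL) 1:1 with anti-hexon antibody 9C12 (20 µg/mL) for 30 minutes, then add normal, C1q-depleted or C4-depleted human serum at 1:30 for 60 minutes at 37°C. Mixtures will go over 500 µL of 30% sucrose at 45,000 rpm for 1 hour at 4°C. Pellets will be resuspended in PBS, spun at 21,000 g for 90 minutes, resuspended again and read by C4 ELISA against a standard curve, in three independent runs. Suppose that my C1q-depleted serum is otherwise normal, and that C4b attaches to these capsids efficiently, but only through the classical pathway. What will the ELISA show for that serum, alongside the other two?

The C1q-depleted serum should give a C4 reading at or near background, close to the C4-depleted serum, while normal serum gives a clearly higher signal.

In normal serum, C1q binds the 9C12 clustered on the capsid, activating C1r and then C1s, which cleaves C4 so that C4b attaches covalently and pellets with the virus. Without C1q that sequence never starts, and you have specified that no other pathway contributes. The C4-depleted serum can assemble C1 but has essentially nothing to deposit.

The C1q-depleted serum still contains plenty of free C4, so could that reach the pellet and mimic deposition? It would have to survive both separations in quantity. C4 sediments at roughly 10 S, against several hundred for adenovirus, so in an hour it barely enters cold 30% sucrose. Any that clings to the tube is then diluted in PBS and left in the supernatant at 21,000 g, which is far too gentle to pellet it. Trace carryover will not obscure the pattern of one high reading and two low ones.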